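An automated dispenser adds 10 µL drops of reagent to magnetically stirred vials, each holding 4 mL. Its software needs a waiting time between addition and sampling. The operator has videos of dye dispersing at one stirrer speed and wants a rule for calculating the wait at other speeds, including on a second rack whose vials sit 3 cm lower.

Measure mixing time across at least three fall heights crossed with three speeds, and set each rack's wait from that table.

The reason follows from what the videos record. A drop must first enter the circulation and then be distributed, so, schematically, t ≈ t(entry) + t(distribution). Assuming a fixed number of bar turns gives t ∝ 1/N at speed N, but ignores entry.

Falling through height h converts mgh into mv²/2, so v = √(2gh), about 0.8 m/s for 3 cm. That plausibly drives the drop beneath the surface, which helps only if the flow can carry it away. Height and speed therefore interact. Such a fall can make mixing five to eight times faster, against three to five for doubled speed, yet achieve nothing under gentle stirring.

The mechanism is unproven and the factors come from one geometry, so calibrate these vials. Film a drop of base neutralising acidified indicator at least four times per setting. Time the 95% approach of the green intensity's spatial standard deviation to its final value, and allow for replicate scatter.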